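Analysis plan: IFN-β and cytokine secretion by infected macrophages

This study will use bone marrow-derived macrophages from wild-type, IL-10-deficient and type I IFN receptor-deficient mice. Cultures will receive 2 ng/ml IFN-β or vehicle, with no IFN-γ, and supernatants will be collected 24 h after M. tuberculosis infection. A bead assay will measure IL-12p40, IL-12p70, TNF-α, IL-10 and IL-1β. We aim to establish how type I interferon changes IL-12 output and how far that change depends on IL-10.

**Predictions.** The primary explanatory variable will be the interval from IFN-β addition to infection. We expect leads of 0–2 h to lower p40 and TNF-α, and leads of 8–12 h to raise them, TNF-α less strongly. A single pooled treatment effect could cancel these responses and will not be reported. IL-10 should rise under both schedules, so it cannot serve as a proxy for p40 suppression.

**Layout.** Additions will occur 12, 8, 4, 2 and 0 h before a common infection, followed by a common harvest. Each lead will have infected vehicle controls. IFN-β will remain present in all treated wells so that washout differences cannot mimic a timing effect.

**Estimation.** Within each experiment, genotype and lead, we will calculate R = treated concentration / vehicle concentration. We will average log R across independent experiments and report back-transformed means with confidence intervals. The crossover will be reported as the interval between leads where R passes one.

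**Decision rule.** A reversal requires p40 suppression at 0 h and enhancement at long leads within the same experiments. TNF-α, IL-10 and IL-1β will be analyzed alongside it. We expect IL-1β suppression to fade by a 12 h lead without reversing.

**IL-10 dependence.** At each lead, we will compare R between wild-type and IL-10-deficient cells. Absolute differences would mislead because the deficient cells have a higher baseline. We expect most, but not all, suppression at 0 h to require IL-10.

**Endogenous interferon.** Vehicle-treated receptor-deficient and wild-type cells will form a separate comparison. Deletion should lower p40, TNF-α and IL-10 and raise IL-1β, a pattern that cannot be obtained by inverting the effects of simultaneous addition.

**Limits.** Existing support for the reversal is slight, and its mechanism is unproven. We will report p70 separately and expect it to stay very low. Conclusions will cover only this dose, strain and culture system, with no claim about protection in animals.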